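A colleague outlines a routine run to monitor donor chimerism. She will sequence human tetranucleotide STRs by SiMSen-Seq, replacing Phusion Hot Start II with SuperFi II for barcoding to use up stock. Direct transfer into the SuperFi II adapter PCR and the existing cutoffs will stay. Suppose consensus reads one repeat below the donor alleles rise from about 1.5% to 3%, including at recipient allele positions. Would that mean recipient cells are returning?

Barcode 1 ng of pure donor DNA with each enzyme in its own buffer before interpreting the rise. Hold the adapter mix constant, and compare STR read yield and n−1 stutter before and after consensus.

This swap alone roughly doubles stutter, although both enzymes proofread and have a binding domain, and consensus preserves that ratio on average. The supposed rise is therefore what you would expect with no recipient cells at all. Keep the full Phusion barcoding setup for this series, and rerun any affected sample with it before reporting.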